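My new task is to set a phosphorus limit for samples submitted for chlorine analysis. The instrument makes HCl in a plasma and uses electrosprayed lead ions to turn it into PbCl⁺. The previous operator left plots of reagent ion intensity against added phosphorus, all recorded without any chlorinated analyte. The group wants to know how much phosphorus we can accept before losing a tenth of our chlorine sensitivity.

Those plots alone would make my limit too strict. Aqueous binding constants mark lead as chloride-selective, and that preference appears to carry into the gas phase, where the PbH₂PO₄⁺ formed from phosphorus probably still captures chloride from HCl. Reagent depletion therefore exaggerates sensitivity loss about threefold, so losing nearly a third of those ions may cost only a tenth. The evidence for that factor is narrow. I will repeat the phosphorus series with constant chlorine and set the limit where net PbCl⁺ itself reaches 90% of its clean value.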